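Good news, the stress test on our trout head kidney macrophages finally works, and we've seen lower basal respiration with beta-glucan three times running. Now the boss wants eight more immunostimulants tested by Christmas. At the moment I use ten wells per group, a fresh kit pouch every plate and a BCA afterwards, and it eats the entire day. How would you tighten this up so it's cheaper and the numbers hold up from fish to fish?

I'd test all eight on one plate per fish, so each fish is its own control.

1. Assuming 96 wells, use five or six per group, including vehicle and beta-glucan every time, and vary their positions.
2. Replace the kits with separately bought oligomycin, FCCP, rotenone and antimycin A. Freeze single-use DMSO aliquots, and titrate the new FCCP once.
3. Swap the BCA for Hoechst in the last port if you have an imager. Otherwise, freeze rinsed plates and batch the BCAs.
4. Fix the temperature, seeding density and time since harvest, and prepare medium the day before, checking pH on the morning.
5. Aim for six fish and analyze log OCR with fish as a block, using Dunnett's test against vehicle. Save dose responses for the best two or three hits.

When titrating, include vehicle and beta-glucan wells without FCCP. An oxidative burst after FCCP and rotenone/antimycin could inflate the subtracted background and understate basal, though that's uncertain in trout. If those wells end lower, take each group's background for basal and leak from FCCP-free wells.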